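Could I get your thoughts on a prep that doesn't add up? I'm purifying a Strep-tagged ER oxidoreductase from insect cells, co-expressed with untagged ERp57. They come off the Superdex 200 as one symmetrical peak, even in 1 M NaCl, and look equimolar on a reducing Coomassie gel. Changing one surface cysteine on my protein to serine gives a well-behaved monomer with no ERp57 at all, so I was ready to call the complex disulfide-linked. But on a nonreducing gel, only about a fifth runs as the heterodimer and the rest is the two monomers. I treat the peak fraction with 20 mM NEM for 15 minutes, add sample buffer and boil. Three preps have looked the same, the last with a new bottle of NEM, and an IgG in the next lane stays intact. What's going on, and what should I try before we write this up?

My best bet is that the complex is mostly disulfide-linked and comes apart during sample preparation. A buried cysteine can escape NEM in the folded complex, then attack the intermolecular bond on unfolding, faster than NEM can catch it. More NEM or longer incubation is therefore unlikely to help. By analogy with PDI, ERp57's resolving cysteines are prime suspects.

Alternatively, the complex is largely noncovalent and your serine substitution disrupts the interface. Surviving 1 M NaCl doesn't exclude hydrophobic binding.

To distinguish these, split one peak fraction:

- Precipitate one portion with ice-cold 10 to 20% TCA, wash with cold acetone, and dissolve in 2% SDS, 100 mM Tris pH 6.8 and 40 mM NEM. Check the pH and leave for 30 minutes at room temperature. Acid unfolds the proteins while suppressing exchange, so a jump in heterodimer over your usual treatment indicates a preparation artifact.
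- Acidify another with formic acid for denaturing intact LC-MS as an independent check.
- Treat a third with 10 mM DTT and rerun the column with DTT. Separation supports a disulfide requirement, although a buried bond may resist.

Acid trapping may also be incomplete, so test ERp57 C60A and C409A separately alongside wild type. A large increase in heterodimer, migrating like the wild-type band, implicates that resolving cysteine. These mutants can themselves trap transient or non-native adducts, so they won't give exact wild-type occupancy.

For the paper, map the linked peptide after pepsin digestion at low pH and confirm 1:1 stoichiometry by SEC-MALS. Describe a cysteine-dependent complex, reporting your one fifth as a lower bound on linkage beside the mutant values.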